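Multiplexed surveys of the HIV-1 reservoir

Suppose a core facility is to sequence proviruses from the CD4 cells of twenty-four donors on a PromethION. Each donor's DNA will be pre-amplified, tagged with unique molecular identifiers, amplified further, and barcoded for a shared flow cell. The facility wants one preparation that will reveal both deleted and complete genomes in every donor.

Each tagged sample contains molecules of many lengths because proviruses carry different internal deletions. Although PCR favors short templates, sorting them by size first needlessly sacrifices material. Four ten-cycle rounds with intervening cleanups preserve products from 700 bp to 10 kb and make enough for nanopore sequencing. Use LongAmp Taq and universal primers, allowing ten minutes at 65°C for extension. Between rounds, purify with 1.0× beads and seed fresh mix with 10 µl of the 30 µl eluate. Process each donor this way, unfractionated, then barcode and pool.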